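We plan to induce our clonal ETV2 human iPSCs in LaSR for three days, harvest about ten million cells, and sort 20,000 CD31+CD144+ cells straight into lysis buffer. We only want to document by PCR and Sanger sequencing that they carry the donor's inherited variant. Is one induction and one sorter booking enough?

Poor survival after sorting needn't concern you, since the cells will be lysed immediately.

A schedule that depends on forced conversion does make me look at the medium, which can greatly alter the share of usable cells. For unknown reasons, LaSR can give about 30% endothelial cells, where dense cultures in plain, insulin-free DMEM/F12 exceed 90%. This varies between labs, so check your own percentage in the sort report.

Low purity would matter if you used the whole population or risked running short. But even 30% leaves you three million candidates for a sample of 20,000, and the medium cannot change an inherited sequence. Book one session, and induce in LaSR as planned.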